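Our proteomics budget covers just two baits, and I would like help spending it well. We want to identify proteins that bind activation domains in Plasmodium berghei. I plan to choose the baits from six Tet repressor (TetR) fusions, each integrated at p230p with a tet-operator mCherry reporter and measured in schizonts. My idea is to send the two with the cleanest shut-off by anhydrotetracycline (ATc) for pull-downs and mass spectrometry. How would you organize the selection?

Choose them by their excess over TetR alone. In P. berghei blood stages, TetR with nothing attached can produce about as much signal as a fusion that ATc shuts off. The drug releases the entire protein, so clean shut-off could lead you to spend the budget on partners of a fragment that adds no activation.

Build a seventh line expressing only TetR, single-copy at p230p, with the same driving promoter and reporter. Clone every line by limiting dilution, and include wild-type, no-operator and constitutive reporter controls. Keep your ATc groups to assess switching.

Purify cultured schizonts on Nycodenz, stain with Hoechst 33342 for 15 minutes and collect 10,000 events. Gate on Hoechst, then compare each untreated fusion's mean mCherry with untreated TetR alone across three independent experiments.

Set aside fusions that only match it as unproven, since they could be active but scarce. Fill your two bait slots with the largest significant excesses, and hold back any slot for which no fusion qualifies.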